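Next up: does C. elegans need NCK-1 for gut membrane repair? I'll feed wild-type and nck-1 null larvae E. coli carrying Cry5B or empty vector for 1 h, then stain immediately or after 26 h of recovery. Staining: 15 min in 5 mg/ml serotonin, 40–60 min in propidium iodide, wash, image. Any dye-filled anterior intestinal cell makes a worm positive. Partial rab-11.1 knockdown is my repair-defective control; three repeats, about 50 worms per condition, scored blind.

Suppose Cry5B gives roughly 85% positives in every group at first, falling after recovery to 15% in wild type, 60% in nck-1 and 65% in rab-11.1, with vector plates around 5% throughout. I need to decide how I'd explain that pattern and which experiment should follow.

I'll follow the dye. It must first be swallowed, so worms that stop pumping could look repaired. Serotonin drives feeding, though, and 85% stain just after intoxication, when feeding should be worst. Poor loading is therefore unlikely to explain recovered wild types, and luminal dye would confirm delivery.

From the lumen, dye is washed out, endocytosed into vesicles, or admitted to the cytoplasm. Could mutant cells admit it without toxin? That leak would have to explain a 45-point gap, yet mutant vector controls stay near 5% at both times, so I dismiss it. Fresh staining also means I am measuring current permeability.

Finally, each worm becomes a yes or no. Equal 85% scores could conceal heavier initial damage in mutants, but nothing here suggests that, and a shorter exposure with cytoplasmic intensity measurements would check it.

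I would conclude that NCK-1 is needed for efficient restoration of gut membrane integrity. Roughly 30% of the initial positive fraction resolves, against 80% in wild type and 25% with rab-11.1 knockdown, though that similarity does not establish a shared pathway. Next I would express nck-1 only in the mutant's intestine and repeat the assay, expecting recovery towards 15% if it acts there.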